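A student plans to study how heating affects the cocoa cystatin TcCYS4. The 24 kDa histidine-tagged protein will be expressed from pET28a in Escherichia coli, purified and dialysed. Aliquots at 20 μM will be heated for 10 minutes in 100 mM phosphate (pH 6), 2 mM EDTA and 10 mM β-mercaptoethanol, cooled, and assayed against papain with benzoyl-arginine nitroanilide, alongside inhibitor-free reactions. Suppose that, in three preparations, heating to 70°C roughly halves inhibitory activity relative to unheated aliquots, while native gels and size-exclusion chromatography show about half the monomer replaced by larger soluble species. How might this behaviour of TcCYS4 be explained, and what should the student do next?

Heating most likely converts about half the TcCYS4 into soluble oligomers that inhibit papain poorly, leaving the remaining monomer active. The student should next separate these species by size-exclusion chromatography and assay each at equal protein concentration.

The matching losses of monomer and activity support this reading. Cystatins inhibit by inserting their N-terminus and two hairpin loops into the protease cleft. Partial unfolding can allow domain swapping, which remodels the first loop, or other associations that bury the binding surface. Disulfide cross-linking is unlikely in 10 mM β-mercaptoethanol.

Could the histidine tag be responsible? It might shift the affinity or transition temperature somewhat, but heated and unheated aliquots both carry it, and a short, flexible tail is unlikely to create a behaviour typical of the cystatin fold. EDTA also prevents metal ions from bridging tags, so the explanation stands.

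The isolated monomer should retain normal specific activity, while the oligomers should show little. A temperature series with circular dichroism would then show whether assembly coincides with unfolding.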